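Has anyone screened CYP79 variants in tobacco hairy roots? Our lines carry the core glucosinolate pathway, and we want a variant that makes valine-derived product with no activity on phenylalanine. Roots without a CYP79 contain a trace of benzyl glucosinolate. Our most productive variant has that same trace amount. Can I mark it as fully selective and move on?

Not yet, because your variant could be making that whole trace. In Nicotiana benthamiana leaves, an active CYP79 can eliminate host background, so subtraction can hide a side activity. The evidence is slim, so check your roots directly. Express a similarly active CYP79 that cannot use phenylalanine, keeping the pathway identical, and report unsubtracted amounts beside both controls. If that enzyme removes the trace while your variant retains it, suspect real activity and assay oxime formation in microsomes with phenylalanine alone. Any selectivity claim holds only for the pathway tested.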